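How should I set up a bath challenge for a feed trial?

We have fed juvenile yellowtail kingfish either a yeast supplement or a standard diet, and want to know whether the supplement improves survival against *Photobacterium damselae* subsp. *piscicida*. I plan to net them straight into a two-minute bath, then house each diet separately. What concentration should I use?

**Best answer:** Concentration alone is unlikely to solve this. The bacterium appears to cross intact skin poorly, so even 10⁷ CFU/mL kills few kingfish, erratically. With ethical approval, anesthetize every fish and make one 1–2 mm tail cut just before immersion, which makes mortality follow dose. The evidence is thin, so pilot 10⁴–10⁷ CFU/mL in cut and intact fish, aiming for 60–80% control mortality. Mark the diet groups and mix them equally in each tank, since uninjured tankmates rarely catch the infection. Cutting may hide any benefit the supplement has in skin or mucus.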